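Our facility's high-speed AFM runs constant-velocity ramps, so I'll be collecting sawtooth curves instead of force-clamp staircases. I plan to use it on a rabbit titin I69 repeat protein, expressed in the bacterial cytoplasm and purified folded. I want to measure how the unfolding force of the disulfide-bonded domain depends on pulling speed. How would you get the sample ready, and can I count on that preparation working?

Each unfolding peak comes from a domain giving way, and the spacing reflects how much chain it releases. A disulfide holds part of that chain back. Whether the bond is there depends on your preparation, whichever way you pull.

Peroxide alone is a poor bet, as it forms few buried disulfides in folded I65–I70, the fragment containing I69, even over three days. Incubate your repeats overnight at 4 °C in 1 mM CuCl₂ plus 0.3% hydrogen peroxide, without chelators or reductants. If you need terminal thiols for gold, the I69 bond tolerates 20 mM TCEP for 30–60 minutes on ice. Finish with size exclusion.

Can you count on it? For rabbit I69 constructs, the recipe is known to give almost complete conversion. It does not guarantee an undamaged batch, so check intact mass and aggregation. Also confirm that short spacings dominate, using ramps that unfold reduced domains too and discounting rearrangement events. Success with other proteins isn't established, but yours is within the known range. Use copper with peroxide on your first batch.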